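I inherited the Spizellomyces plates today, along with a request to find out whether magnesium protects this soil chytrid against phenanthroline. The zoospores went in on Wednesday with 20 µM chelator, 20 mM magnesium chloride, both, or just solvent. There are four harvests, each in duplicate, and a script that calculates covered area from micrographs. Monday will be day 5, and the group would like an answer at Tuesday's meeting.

What could Monday actually tell me? If the magnesium wells are ahead, the metal supports growth in the chelator. But if both groups are flat, I am stuck, because a stalled spore and a corpse give my script much the same area. Magnesium could be saving spores without my seeing it.

So I need to give the survivors a chance to develop. After Monday's images, I will replace the liquid in every well with 1 mL of unsupplemented medium and check that I haven't pipetted the spores away. The chelator-only wells need exactly the same change, or I might credit magnesium for unaided recovery.

On Friday I will reuse the camera settings and look for real sporangia. For both days, I want combined minus chelator-only area, allowing for harvest and repeated readings of each well. A lead that first appears on Friday would mean magnesium kept recovery possible.

I can't assume this species will respond, and even a clear rescue won't identify the chelator's target. Tuesday's meeting gets an interim report.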